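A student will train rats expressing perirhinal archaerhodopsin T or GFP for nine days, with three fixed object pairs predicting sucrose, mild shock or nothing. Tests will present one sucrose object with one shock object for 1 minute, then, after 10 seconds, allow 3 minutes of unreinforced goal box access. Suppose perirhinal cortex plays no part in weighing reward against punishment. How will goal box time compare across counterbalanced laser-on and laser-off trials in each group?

I'll follow the information from the objects to the final time. The rat has to identify each object, retrieve what it predicts, hold that for 10 seconds, weigh sucrose against shock and then decide where to stay. By assumption, inhibition leaves the weighing alone, so any effect would have to enter earlier.

At identification, I notice that the test pair is a new combination as well as a conflicting one, and perirhinal cortex helps represent combinations. If rats had learned each pair only as a whole, or hesitated strongly at a rearrangement, inhibition could change their behaviour without touching conflict. But each object predicts just one outcome throughout training, so nothing requires learning the combination. Both objects are familiar after nine days, and any surprise at seeing them together would have to compete with sucrose and shock associations, then persist through three minutes of goal box access. I would expect it mainly to affect object investigation, with little carried into the final number.

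Could the objects' identities or values be lost on the way? Perirhinal disruption matters most when objects share many features or delays are long. A full minute with well-learned objects, followed by only 10 seconds of waiting, is a light demand unless the objects are very alike. At the last step, unreinforced testing will weaken expectations, but counterbalancing spreads that across laser conditions.

I therefore expect goal box time to be about the same with the laser on and off in both the archaerhodopsin and GFP groups, probably between the times elicited by the sucrose pair and the shock pair. If an archaerhodopsin-only shift did appear, I would test recombined objects of the same value under illumination before attributing it to conflict.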